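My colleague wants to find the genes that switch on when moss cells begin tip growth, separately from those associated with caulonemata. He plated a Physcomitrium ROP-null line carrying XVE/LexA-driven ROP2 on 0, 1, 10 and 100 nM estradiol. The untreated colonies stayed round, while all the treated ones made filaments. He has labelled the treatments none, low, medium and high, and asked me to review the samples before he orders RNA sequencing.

Hold the order, because these samples may contain no intermediate state. Rescue can be almost complete by 1 nM, so the three treatments could be equivalent. Comparing them with untreated tissue would then mix tip-growth genes with caulonema genes.

Replate at 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM, alongside wild type. After five days, record cell shape, subapical cell length and caulonema frequency. Look for three conditions: polarity with little elongation, tip growth without caulonemata, and growth with caulonemata. Neighbouring states may be just twofold apart. Support for this range comes from a single construct, so shift it in twofold steps if necessary.

Even 100 nM cannot be assumed maximal. If 1 µM gives more expression or rescue than 5 nM, explore the interval from 1 nM to 1 µM.

Choose sequencing samples by phenotype, since RT-qPCR may not separate the lowest doses. Before calling any sample high, divide its transgene abundance by the summed wild-type ROP transcripts. Its plateau may fall short of that total.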